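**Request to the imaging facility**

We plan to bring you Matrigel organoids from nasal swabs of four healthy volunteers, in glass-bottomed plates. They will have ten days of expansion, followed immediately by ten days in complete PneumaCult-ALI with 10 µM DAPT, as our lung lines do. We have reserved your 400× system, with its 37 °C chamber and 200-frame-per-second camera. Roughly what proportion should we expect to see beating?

**Facility reply**

People usually ask whether the camera can keep up, but 200 frames per second is ample for airway cilia.

Our hesitation is that your expectations come from a different tissue. An established method can depend on a property that its original material supplies for free, and nobody writes that property down until it goes missing.

For your lung lines, that property is probably the open centre. Cilia in Matrigel normally face inward, and nasal swab organoids in the same expansion medium can stay solid or form only a small, late lumen. They may then finish with barely any visible beating, probably because there is too little room. We can't give you a percentage, but it could be low enough to waste the booking and make healthy donors look abnormal.

We recommend adding four days to open the lumens. Photograph the expanded cultures, then change to Advanced DMEM/F-12 containing 1% each of HEPES, GlutaMAX and penicillin/streptomycin and nothing else. Refresh on day 2. On day 4, check against your photographs for more hollow organoids and larger cavities, then begin your differentiation medium, renewing it every other day. This can give dense beating in nearly all organoids 6–10 days later. The evidence is qualitative and other laboratories' results are mixed, so also bring directly switched wells from each volunteer, and we'll score whole populations under both conditions.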